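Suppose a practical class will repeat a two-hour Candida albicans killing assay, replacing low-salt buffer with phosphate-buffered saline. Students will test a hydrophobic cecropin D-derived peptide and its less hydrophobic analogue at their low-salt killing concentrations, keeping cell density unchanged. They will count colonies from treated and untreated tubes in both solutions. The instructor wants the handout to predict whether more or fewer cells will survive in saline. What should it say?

Begin with what a plate records. Each colony comes from a cell or clump that survived exposure, so the surviving fraction is S = treated count / untreated count, after correcting for dilution. Taking both counts from the same solution accounts for that solution's own effect on viability.

At fixed dose, density and time, weaker killing therefore means S(saline) > S(low salt). Both peptides lose activity in phosphate-buffered saline: the hydrophobic one is weakened, and the analogue stops killing. The inequality holds for each, whatever the molecular cause.

Trouble would arise if this reasoning were extended to choosing a sublethal dose in growth medium. In dilute RPMI cultures, the hydrophobic peptide inhibits by 90% at its buffer killing concentration, although the analogue requires some 30 times its own. Raising both doses would overshoot the former, and each would need its own titration in that medium.

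This class, however, stays with two-hour killing in saline and needs only the direction of change. The ordinary expectation applies. The handout should predict more survivors in saline for both peptides.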